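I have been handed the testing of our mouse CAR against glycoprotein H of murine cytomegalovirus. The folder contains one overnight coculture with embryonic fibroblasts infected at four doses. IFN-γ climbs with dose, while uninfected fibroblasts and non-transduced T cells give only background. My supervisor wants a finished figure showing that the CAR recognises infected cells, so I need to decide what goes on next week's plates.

Where else is gH in those wells? It sits in the viral envelope, and more infection means more free virions. If they trigger the CAR, I could get this curve without any T cell recognising a fibroblast. Both negative controls would still be blank. Washing won't rescue me, since progeny appear overnight.

My priority is therefore a plate without fibroblasts. I'll give 50,000 T cells per well either no virus or purified virions at 0.5–8 infectious units per cell, then measure IFN-γ at 24 hours. I need our CAR, an irrelevant CAR and non-transduced cells, plus anti-CD3/CD28 to show that each can respond. I can't predict the outcome for this receptor, but if only our CAR responds to virus, it recognises virions.

The figure also needs evidence from the fibroblasts themselves. I'll stain them for gH without permeabilising, and test whether our CAR lyses them more than control T cells do. Until then, my legend will say that the IFN-γ reflects gH on cells, on virions or on both.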